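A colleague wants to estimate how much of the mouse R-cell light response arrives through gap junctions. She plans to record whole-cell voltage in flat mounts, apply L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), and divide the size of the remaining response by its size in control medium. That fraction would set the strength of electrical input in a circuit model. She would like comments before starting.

Treating whatever survives these three blockers as electrical input is routine, but in R-cells it counts a chemical signal as coupling. Part of the OFF pathway keeps working, holding the cell slightly below rest throughout a long step and sometimes triggering a burst at offset. Her model would build that signal into its gap junctions.

The most important change is to add 1 μM ACET, a GluK1 kainate receptor antagonist that suppresses most of this input. Experience differs from lab to lab, so she should document the change in her own cells. She can give 15-second steps at several intensities before and after ACET, compare the last five seconds with baseline along the bottom of the voltage trace, and inspect the period after offset. A hyperpolarization that is nearly the same at every intensity suggests the OFF remnant. Some cells should stay in three drugs equally long, so that rundown or slow wash-in is not credited to ACET.

She should exclude the ACET-sensitive component from her fraction, then test what remains with a gap junction blocker before entering it in the model.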